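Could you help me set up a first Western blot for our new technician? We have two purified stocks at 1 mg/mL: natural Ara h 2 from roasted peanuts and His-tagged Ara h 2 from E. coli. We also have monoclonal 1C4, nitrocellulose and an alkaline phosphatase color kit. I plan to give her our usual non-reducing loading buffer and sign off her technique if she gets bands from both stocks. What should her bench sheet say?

Change the loading buffer first, because with yours she will fail even if her technique is perfect. Without reduction, 1C4 detects the recombinant but gives no signal with natural Ara h 2 purified from roasted peanuts. Seeing a good control beside an empty lane, you would probably blame her loading or the stock.

Give her these steps.

1. Prepare 4× sample buffer containing 200 mM Tris, 300 mM dithiothreitol (DTT), 4% SDS, 40% glycerol and bromophenol blue. The DTT is what makes the difference, and heat and SDS will not substitute for it.
2. For each stock, combine 2 µL of protein, 13 µL of water and 5 µL of that buffer.
3. Heat the tubes at 95 °C for 10 minutes and spin them briefly.
4. Load each whole sample, giving 2 µg per lane, beside a prestained ladder on a gel suited to small proteins.
5. Run the gel, transfer to nitrocellulose and block the membrane.
6. Incubate with 1C4 at 1:1,000, then wash.
7. Apply the alkaline phosphatase secondary, wash again and develop with the color substrate.
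8. Check for the recombinant band and for natural isoform bands near 16–18 kDa.

Explain to her that the recombinant lane tests the reagents. It appears with or without DTT, so it won't tell her if she has picked up the wrong buffer.

Is adding DTT sure to work? For this antibody and this material, you can rely on reduction to restore detection. The reason it is needed is unknown, but the remedy holds whatever the explanation, and you don't need a pilot with and without DTT. She can still make ordinary loading or transfer mistakes, which are what your exercise is meant to catch. Put the DTT buffer on her bench and assess her on the reduced blot.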